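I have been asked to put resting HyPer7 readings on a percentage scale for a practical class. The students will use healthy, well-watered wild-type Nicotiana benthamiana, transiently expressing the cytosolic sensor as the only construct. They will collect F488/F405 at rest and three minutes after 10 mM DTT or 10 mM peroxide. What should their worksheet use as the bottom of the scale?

I should use the DTT reading, as usual. DTT gives a falsely high minimum when it raises the ratio, which happens in NahG cytosol and plasmodesmata and at plasmodesmata carrying targeted ascorbate peroxidase. These plants are unstressed wild type expressing only the sensor, and there DTT lowers the ratio and provides a usable working minimum.

The worksheet will give 100 × (R − Rmin)/(Rmax − Rmin), with R taken at rest, Rmin from DTT and Rmax from peroxide. I will call the result an operational oxidation index and keep the class protocol as planned.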